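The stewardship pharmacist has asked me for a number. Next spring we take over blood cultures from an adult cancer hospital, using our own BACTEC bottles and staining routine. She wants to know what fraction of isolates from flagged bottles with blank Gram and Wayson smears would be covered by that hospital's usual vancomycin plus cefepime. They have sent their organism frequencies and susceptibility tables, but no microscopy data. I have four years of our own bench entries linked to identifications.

My first thought was to weight their susceptibilities by their organism frequencies. That would assume every organism is equally likely to go unseen twice. In fact, staphylococci rarely do, and Wayson picks up most Gram-negative rods overlooked at first, while a yeast missed once usually stays missed. Yeasts, largely Candida albicans, could be about half of these isolates, and neither drug treats them. Coverage could thus be capped near half, however good the antibacterial figures look. Getting the mix right comes first.

1. I will extract our flagged cultures, drop quality control samples, and use the earliest Gram entry. Final reports may contain rereadings prompted by Wayson.
2. For each group, with C. albicans separated from other yeasts, I will count G (seen on the first Gram), W (seen only after Wayson) and M (seen on neither).
3. I will make sure that rescued, missed and no-growth cultures together equal all cultures with an initially blank smear.
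4. I will calculate rescue as W/(W+M) and the double-miss rate as d = M/(G+W+M), with confidence intervals. If the ranking is unstable, I will pull older records.
5. I will multiply each group's prevalence at the cancer hospital, p, by our d. Its predicted share is s = pd/Σ(pd).
6. I will estimate coverage as Σ(sc), where c is the fraction of that group susceptible to at least one of the two drugs. For yeasts, c is zero. I will repeat this across the plausible range of the yeast miss rate.

My reply must say that this applies only to bottles that grow, and most double-blank bottles will not. It does not by itself justify antifungals for everyone. The rough figure of half is not well established across hospitals, and our miss rates may not transfer to their patients, so I will recalculate once we have a year of their cultures.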